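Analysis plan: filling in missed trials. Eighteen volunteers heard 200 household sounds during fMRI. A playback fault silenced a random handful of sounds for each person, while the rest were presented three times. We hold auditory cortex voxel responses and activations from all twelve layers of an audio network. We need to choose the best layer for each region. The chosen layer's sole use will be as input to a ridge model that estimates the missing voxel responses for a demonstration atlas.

Network layers contain features that a brain region lacks, and ways of scoring a match treat those features differently. Regression can give them little weight, while representational similarity analysis (RSA) leaves units unweighted and counts them against the layer. A best layer can therefore replicate across listeners yet change with the metric. When it is offered as a region's processing stage, one must run both metrics, compare their agreement with each one's reliability, and claim only what both support.

Here the layer will only feed a ridge predictor. That use fixes the metric, and a different winner under RSA would give us no reason to accept worse predictions. We will use ordinary cross-validated selection.

1. We will average each unit's activation over time for each sound, and average each voxel's response over presentations.
2. For each volunteer, we will divide the available sounds into outer folds, keeping all presentations of a sound together.
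3. Within each outer training set, inner cross-validation will choose the ridge penalties and the layer with the lowest prediction error over the region's voxels. Features will be standardized using training sounds only.
4. We will score that choice on the outer held-out sounds and compare it with simply predicting each voxel's training mean. Regions where the model does no better will be left unfilled.
5. We will bootstrap volunteers to put an interval on average prediction error. Resampling is suitable because the remaining question concerns sampling variation under a fixed metric.
6. We will repeat the selection on all available sounds, refit, and estimate the missing responses, marking them as estimates.

If neighboring layers perform about equally, either will serve. The atlas will describe the selected layer as the input that gave the best ridge predictions and will state the held-out error.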